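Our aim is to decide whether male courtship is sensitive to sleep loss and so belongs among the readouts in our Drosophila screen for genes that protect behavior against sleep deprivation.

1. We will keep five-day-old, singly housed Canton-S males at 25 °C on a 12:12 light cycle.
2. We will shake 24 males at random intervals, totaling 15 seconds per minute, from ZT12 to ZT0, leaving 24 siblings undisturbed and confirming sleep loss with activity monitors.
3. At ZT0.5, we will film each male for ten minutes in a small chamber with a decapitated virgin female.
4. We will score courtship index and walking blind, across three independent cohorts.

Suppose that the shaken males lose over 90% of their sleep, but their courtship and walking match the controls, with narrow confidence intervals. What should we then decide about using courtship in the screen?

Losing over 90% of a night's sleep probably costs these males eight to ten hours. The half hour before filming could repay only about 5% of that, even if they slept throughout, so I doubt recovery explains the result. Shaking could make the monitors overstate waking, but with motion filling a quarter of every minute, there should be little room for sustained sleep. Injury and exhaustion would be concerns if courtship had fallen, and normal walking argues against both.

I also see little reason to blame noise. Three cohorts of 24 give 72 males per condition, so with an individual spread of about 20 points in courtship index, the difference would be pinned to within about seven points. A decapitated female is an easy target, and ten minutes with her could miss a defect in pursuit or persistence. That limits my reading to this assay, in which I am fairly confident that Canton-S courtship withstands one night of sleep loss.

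Would it also withstand a longer stretch, or a test at another hour? These males are filmed during their morning activity peak, just after the lights come on, when arousal might override moderate sleepiness. Twelve hours could also fall short of the debt needed to affect such a strongly motivated behavior. I cannot tell whether either is true, but both would give this same precise null. Dropping courtship would be premature, and screening on this schedule risks a great deal of work with a challenge that is too mild.

I would next run Canton-S with shaking from ZT12 to ZT4 and film half an hour later, against rested males at that same time. This adds four hours of deprivation and avoids dawn. To distinguish lost sleep from battering, I would give another group the same total shaking compressed into ZT20 to ZT4.

If the sixteen-hour males court clearly less than both groups, I would adopt courtship as a readout with that schedule. Until then, its place in the screen stays open.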